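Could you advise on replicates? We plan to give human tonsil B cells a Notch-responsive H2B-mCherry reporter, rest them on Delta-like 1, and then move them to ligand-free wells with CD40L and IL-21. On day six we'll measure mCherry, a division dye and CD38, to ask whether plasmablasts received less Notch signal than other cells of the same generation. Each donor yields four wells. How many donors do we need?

Before counting donors, notice that you are reading an early event from a protein that must survive while one of your groups changes identity. Cells that rebuild themselves may also discard stored proteins at a different rate. The difference then looks like a difference in history, and repeats in every replicate.

Your stored protein is mCherry, and the changing cells are the plasmablasts. If they lose it faster, more donors will only make you surer that they received less signal, whether or not they did.

In one mouse Notch H2B-Venus line, dilution alone is an unsafe reading: at equal division number, cells further toward the plasma cell fate are more often dim. Extra protein loss is a possible cause. Another is that about half of marginal zone cells start dim despite high Hes1, and these appear readier to differentiate. For your cells and construct this is only a suspicion, so run a pilot first.

As the cells leave the ligand, sort bright and dim fractions, measure HES1 and DTX1 in each, and record their background-subtracted fluorescence, F0. Culture them separately. Within each generation, compare plasmablasts and their neighbours with F0/2^n, where n is the number of divisions, using only generations predicted to exceed background. If both follow that line, use the pilot's donor variation to size the study. If plasmablasts fall below it, size the study around plasmablast yield from founders whose reporter and target genes were measured before differentiation.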